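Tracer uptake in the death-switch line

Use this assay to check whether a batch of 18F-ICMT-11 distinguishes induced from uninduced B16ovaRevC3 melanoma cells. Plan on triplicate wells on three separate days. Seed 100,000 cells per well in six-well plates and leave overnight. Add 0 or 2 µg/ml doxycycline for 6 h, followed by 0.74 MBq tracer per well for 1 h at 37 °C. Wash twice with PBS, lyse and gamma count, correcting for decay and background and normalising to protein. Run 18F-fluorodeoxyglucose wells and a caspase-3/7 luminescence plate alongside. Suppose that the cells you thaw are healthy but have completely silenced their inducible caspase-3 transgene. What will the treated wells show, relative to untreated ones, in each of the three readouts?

In this line, doxycycline causes death by inducing a constitutively active caspase-3. ICMT-11 binds activated caspase-3 and caspase-7, the luminescence assay measures their substrate cleavage, and fluorodeoxyglucose reports glucose transport and phosphorylation. With the transgene completely silenced, any difference between treated and untreated wells would have to come from doxycycline acting by another route.

One such route is direct toxicity, since the endogenous caspases remain available. To raise the tracer or luminescence signal, doxycycline would have to push an appreciable fraction of healthy cells into apoptosis within six to seven hours. However, 2 µg/ml is about 4 µM, an ordinary induction dose, and cytotoxicity generally requires several times that concentration and exposures of a day or more. Meaningful caspase activation is therefore unlikely.

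A subtler route is inhibition of mitochondrial translation, which can occur at this dose and shift cells towards glycolysis, raising fluorodeoxyglucose uptake. That shift depends on existing respiratory complexes being depleted through turnover and cell division, which generally takes a day or longer. Over this exposure, any change should be small and probably within ordinary well-to-well variation. There should likewise be no appreciable detachment or protein loss to distort the washing and normalisation.

The treated wells should therefore look essentially the same as the untreated wells in all three readouts, with ratios near 1. ICMT-11 uptake will remain at its baseline, largely nonspecific level, caspase-3/7 luminescence will stay basal, and fluorodeoxyglucose uptake will be maintained, without the fall expected in dying cells. This outcome says nothing about the quality of the tracer batch, because the flat luminescence shows that its target was never induced. The batch should be retested with a vial of cells confirmed to respond to doxycycline.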